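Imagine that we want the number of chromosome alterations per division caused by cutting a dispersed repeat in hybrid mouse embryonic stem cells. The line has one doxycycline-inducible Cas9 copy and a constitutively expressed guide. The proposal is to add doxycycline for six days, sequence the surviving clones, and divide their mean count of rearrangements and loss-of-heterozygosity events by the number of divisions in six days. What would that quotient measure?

A clone enters such a data set only if its founder survives, and it gains new cuts only while it has active Cas9. Let b be its background event count, r the rate per division during cutting, and d the number of divisions for which cutting lasts. Ignoring lethal events, the expected count is m = b + r × d.

The proposal replaces d with D, the total number of divisions in doxycycline. Even after background subtraction, it gives (m − b)/D = r × d/D. That equals r only if cutting continues throughout.

In hybrid diploid budding yeast with one inducible CAS9 copy aimed at Ty1 repeats, that condition fails. Days of induction kill nearly every cell, and most survivors lack CAS9. They average about three alterations, much like clones from a pulse of a few hours, which most cells survive. Whether these stem cells behave similarly is unsettled. If they do, d is unknown and the quotient cannot be read as a rate.

Therefore, split one culture into untreated, briefly induced and continuously induced portions. Count colonies from equal numbers of cells, and test about 20 continuous survivors for the Cas9 gene by PCR.

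If survivors are scarce and mostly negative, try pulses first. Still sequence those survivors, listing the event that removed Cas9 separately. If they are scarce but positive, test whether they still cut, and try pulses for better survival. If survival is high, confirm cutting and sequence a few clones per portion, extending induction only if it adds events.

For the rate, we need an exposure that we can define. A pulse shorter than a cell cycle lets us assume d ≈ 1, although lingering Cas9 could inflate the result. Take b from uninduced clones grown with the guide, and report r ≈ (events in pulsed clones / number of pulsed clones) − b.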